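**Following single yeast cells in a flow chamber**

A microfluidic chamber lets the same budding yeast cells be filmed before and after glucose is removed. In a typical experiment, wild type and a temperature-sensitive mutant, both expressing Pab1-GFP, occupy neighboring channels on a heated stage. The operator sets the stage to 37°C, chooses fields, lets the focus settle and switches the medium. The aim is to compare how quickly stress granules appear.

Granule counts reflect earlier heat exposure as well as genotype, and an hour at 37°C can suppress the response even in wild type. Therefore, stabilize the stage before loading cells grown at 25°C. Allow about 10 minutes in prewarmed 37°C medium, including focusing time, then withdraw glucose and film for 10 minutes. For slowly inactivated alleles, try an hour at 33°C. These timings have limited support, so check heated against unheated wild type in your chamber. If its granules are sparse, reduce the heating instead of starving longer.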